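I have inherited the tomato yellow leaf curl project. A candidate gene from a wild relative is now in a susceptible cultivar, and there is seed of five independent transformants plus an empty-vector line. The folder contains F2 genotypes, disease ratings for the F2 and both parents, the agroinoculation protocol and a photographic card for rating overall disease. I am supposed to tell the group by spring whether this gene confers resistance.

First I need to decide what success would look like. If F2 plants homozygous for the resistant locus were sicker than the wild parent, I should expect only partial protection. Intermediate heterozygotes would suggest that dosage matters too.

That makes the card a problem. A single gene could lower virus tenfold and keep leaves green yet leave them curled, and the card would call those plants diseased on curl alone. My most important change is to record each symptom in its own column and use the empty-vector plants as the benchmark.

For yellowing, curling and any prominent stunting, I will use 1 for absent, 2 for faint, 3 for clear (on at least two leaves, for leaf symptoms), 4 for widespread and 5 for severe throughout. There will be no total or maximum. Ten plants per line should reveal a large effect. Someone else will code the pots and supply matching mocks.

I will look at about 10, 14 and 28 days, shifting the dates if controls sicken slowly, because early differences can fade. Each line gets a Mann–Whitney comparison with controls for each symptom, with correction across the tests.

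Next comes qPCR on young leaves. Control load divided by line load gives the fold reduction, and I can see which symptom follows it. I cannot assume that will be yellowing, since the evidence comes from one gene, host and virus.

I will report resistance if independent lines repeatedly have less virus and at least one milder symptom, which I will specify before the repeat. Remaining symptoms mean incomplete protection, while improvement without less virus suggests tolerance.

A positive result needs confirmation with bacteria-free inoculation to exclude blocked delivery. Before believing a negative, I will check the splice isoform and whether the protein accumulates.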